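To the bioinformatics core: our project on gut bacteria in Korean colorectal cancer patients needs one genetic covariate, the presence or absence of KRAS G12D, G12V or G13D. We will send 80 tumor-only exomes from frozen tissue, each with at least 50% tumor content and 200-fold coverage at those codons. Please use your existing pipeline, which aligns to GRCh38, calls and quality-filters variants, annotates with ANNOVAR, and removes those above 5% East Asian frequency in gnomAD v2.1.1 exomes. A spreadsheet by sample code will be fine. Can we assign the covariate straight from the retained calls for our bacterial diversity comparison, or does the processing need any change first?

Our KRAS-positive and KRAS-negative patients will pass through the same processing, so we should ask whether anything besides the mutation could sort them into those groups. Tumor content and depth are the obvious candidates. At 50% tumor, though, a clonal heterozygous mutation in a diploid region should appear in about a quarter of reads, or roughly 50 out of 200. That is comfortably callable. We could miss a small subclone, but that hardly undermines a covariate describing the tumor's predominant genotype, and frozen tissue spares us formalin damage.

A filter that removed true mutations from everyone would be harder to notice. Cancer hotspots can appear in population databases, so discarding everything listed in gnomAD would worry us. Our cutoff is 5%, however, and these three alleles lie orders of magnitude below it, with no prospect of Korean ancestry closing that gap. Although gnomAD v2.1.1 was built on GRCh37, ANNOVAR provides a version lifted to GRCh38, so the pairing is ordinary for an established pipeline.

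Could the lack of matched normals give us false positives? Across the exome we will certainly retain rare inherited variants. But these particular substitutions are strongly activating and generally incompatible with normal development when constitutional, so we can treat them as somatic. Transcript choice will not confuse the labels either, because KRAS4A and KRAS4B share codons 12 and 13. Tumors with other KRAS mutations will score as absent, which matches the covariate as defined.

We can use the pipeline unchanged and assign the covariate straight from the retained calls. Each sample code is positive if it carries KRAS G12D, G12V or G13D, and negative for those three variants otherwise. At this purity and depth, we can be very confident in using that assignment for the diversity comparison.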